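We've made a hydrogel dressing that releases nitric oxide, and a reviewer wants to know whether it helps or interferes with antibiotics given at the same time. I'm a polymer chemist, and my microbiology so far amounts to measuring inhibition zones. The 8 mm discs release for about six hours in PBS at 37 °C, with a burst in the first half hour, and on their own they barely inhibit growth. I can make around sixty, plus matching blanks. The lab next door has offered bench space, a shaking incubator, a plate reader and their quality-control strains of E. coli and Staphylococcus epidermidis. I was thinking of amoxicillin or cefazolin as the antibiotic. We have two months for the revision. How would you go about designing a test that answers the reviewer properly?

I'd run a time-kill assay, since colony counts reveal both help and interference. Choose cefazolin, as S. epidermidis often destroys amoxicillin, and first measure each strain's minimum inhibitory concentration (MIC) in cation-adjusted Mueller-Hinton broth.

Compare NO discs, blanks and no disc at 0, 0.5 and 4 times the MIC. Two strains in duplicate on three days use 36 NO discs. Rich broth can hide interference in E. coli, probably by keeping its membrane energised under NO, so also grow and test it in minimal medium with 0.4% glucose, at 0 and 4 times its MIC there. That takes 12 more, leaving spares for practice and spent-disc controls.

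Add disc and antibiotic together to 2 mL of growing cells at 5 × 10⁵ CFU/mL, without presoaking, which wastes the burst. Shake at 37 °C and plate tenfold dilutions at 0, 2, 6 and 24 hours.

Against antibiotic plus blank, hundredfold fewer survivors at 24 hours conventionally indicates synergy, and hundredfold more indicates antagonism. Report earlier differences too, since NO may only delay killing.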